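How can a nearly complete genome lack half of one class of genes? Bacterial transfer RNA genes often cluster in repeats, which short unpaired reads cannot span, so whole clusters fall out of the assembly. More of the same sequencing does not restore them. When loss depends on sequence, repetition reproduces the loss, and what was present looks absent.

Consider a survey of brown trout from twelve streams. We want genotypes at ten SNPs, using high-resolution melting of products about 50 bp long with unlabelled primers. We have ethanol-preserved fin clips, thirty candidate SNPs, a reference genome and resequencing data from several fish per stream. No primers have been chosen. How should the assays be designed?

Here, too, a sequence-dependent step stands between the sample and the answer, and whatever passes through it badly will be underreported. Amplification takes the place of assembly, and a chromosome that differs beneath a primer takes the place of the repeat cluster. Heterozygous fish could be missed in every replicate, making a stream seem inbred. The assembly loss is computational and yields to longer reads, whereas this one calls for careful primer placement.

Limited evidence from plants indicates that even a 5' mismatch can displace a heterozygote's curve toward the homozygote of the matched allele, probably through weaker annealing in the first cycles. It is reasonable to suspect this in trout.

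Align the local sequences and choose primers free of variants from end to end, keeping spare markers. Try each on about two dozen fish from across the streams, and flag any reproducible second heterozygote shape. Sequence roughly 500 bp from outside primers in each curve group, including homozygotes. Wherever a primer site varies, substitute a spare and validate it.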